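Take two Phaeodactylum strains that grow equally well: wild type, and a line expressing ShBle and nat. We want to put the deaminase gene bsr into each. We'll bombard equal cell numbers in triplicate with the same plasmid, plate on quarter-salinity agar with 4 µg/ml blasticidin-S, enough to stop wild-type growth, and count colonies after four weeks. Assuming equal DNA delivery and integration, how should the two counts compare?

If this comparison misled me, where would the fault be? The blasticidin dose was established on wild type, so a clean wild-type control would not reveal whether the marked line already tolerates the drug. If it did, I would count survivors that never received bsr.

Could either existing marker do that? ShBle binds bleomycin-family drugs such as zeocin, which are structurally unrelated to blasticidin. Nat deserves more thought, because it acetylates the β-lysine amino group of nourseothricin, and blasticidin also has a β-amino acid side chain that can be inactivated by acetylation. However, that reaction is carried out by a different enzyme, and the two drugs have quite different scaffolds. Nat would have to turn over blasticidin fast enough to sustain weeks of growth, which I think unlikely. A no-DNA plate of the marked line would show it directly.

I also wonder whether reused promoters could silence bsr, but that would have to affect a large share of new integrants to shift the counts, and diatoms routinely express several transgenes together.

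I therefore expect about equal colony counts, within ordinary shot-to-shot variation. ShBle and nat should neither protect against blasticidin nor interfere with bsr selection.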